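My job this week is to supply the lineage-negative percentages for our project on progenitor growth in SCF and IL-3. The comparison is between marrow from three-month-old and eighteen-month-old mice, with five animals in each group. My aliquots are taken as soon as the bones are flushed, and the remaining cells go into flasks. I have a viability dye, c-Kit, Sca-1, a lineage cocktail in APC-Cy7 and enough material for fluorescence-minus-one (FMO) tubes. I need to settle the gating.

The one thing that would make me distrust an FMO in this project is a large mast cell population. Mast cells build up over weeks in IL-3 and pick up antibodies nonspecifically, so older cultures need an isotype boundary and heparin. My aliquots, however, come straight from the bone and never enter the medium. Mast cells are rare in fresh marrow, so I will use the ordinary FMO gate.

I will lyse red cells consistently across samples, apply the viability dye and Fc block, and stain with the full panel. For each age group, I will also prepare a tube containing everything except the lineage cocktail. Single stains will provide the compensation.

After removing debris, doublets and dead cells, I will put the boundary at the top edge of each group's FMO and apply it to that group's full stains. The result for each mouse is the count below the boundary divided by its live single-cell count, multiplied by 100. Then I can compare the five young animals with the five old ones.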